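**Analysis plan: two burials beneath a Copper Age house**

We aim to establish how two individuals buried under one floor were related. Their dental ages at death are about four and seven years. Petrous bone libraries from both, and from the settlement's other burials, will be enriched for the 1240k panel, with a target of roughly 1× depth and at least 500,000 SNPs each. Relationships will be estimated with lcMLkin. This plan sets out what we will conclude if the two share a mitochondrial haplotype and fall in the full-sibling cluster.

The standard approach separates first-degree relationships by k0, the proportion of the genome with no allele identical by descent. Its weakness in data of this quality is that a parent and child occasionally land in the sibling cluster, even when other pairs are classified correctly. That matters wherever age, sex and uniparental markers leave both relationships open. Here both individuals died well before puberty, so neither could have been a parent, and the standard approach is sufficient.

1. We will authenticate each library by its damage pattern, estimate contamination and determine genetic sex, as for all samples from the site.

2. We will compute genotype likelihoods at the panel's autosomal sites and run lcMLkin on all individuals together, recording the number of SNPs available for each pair.

3. We will plot relatedness against k0. Full siblings are expected to have a coefficient of relatedness near 0.5 and a k0 near 0.25, whereas a parent and child have the same relatedness and an expected k0 of zero.

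4. We will record the children's mitochondrial haplotypes and, if both are boys, their Y haplogroups. Full siblings should match in these lineages.

5. We will enter the ages at death beside the genetic result as the grounds for excluding parenthood. No imputation, segment analysis or windowed mismatch plot is scheduled for this pair, since these would test an alternative that the skeletons already rule out.

6. We will assess links to adults separately. A first-degree adult relative could be either the children's parent or their sibling, so a sibling call involving an adult will be checked along the chromosomes before that adult is assigned a generation.

If the two children fall in the sibling cluster, we will report them as full siblings and place them in one generation, beneath the same two parents.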